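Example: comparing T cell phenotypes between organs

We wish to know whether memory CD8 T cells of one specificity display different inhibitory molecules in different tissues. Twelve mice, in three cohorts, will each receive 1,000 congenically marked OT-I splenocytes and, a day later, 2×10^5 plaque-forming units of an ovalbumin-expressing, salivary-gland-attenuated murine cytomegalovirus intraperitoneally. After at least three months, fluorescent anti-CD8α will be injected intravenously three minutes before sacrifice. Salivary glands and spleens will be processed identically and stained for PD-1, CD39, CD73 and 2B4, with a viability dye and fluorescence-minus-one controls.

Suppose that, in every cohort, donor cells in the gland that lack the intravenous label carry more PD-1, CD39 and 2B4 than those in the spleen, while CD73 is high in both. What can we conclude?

We can conclude that memory CD8 T cells of the same specificity display different inhibitory molecules depending on their location. Cells within the salivary gland express more PD-1, CD39 and 2B4 than their splenic counterparts, whereas high CD73 is common to both.

The strength of the comparison is that both populations come from the same donor pool, bear the same receptor and have been through the same infection in the same mouse. Excluding intravenously labelled cells removes blood contamination from the gland sample. Identical processing and the staining controls support a real difference in expression, and three cohorts show that it is reproducible.

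Might the pattern be a product of using transgenic cells and an attenuated, ovalbumin-expressing virus? Both are shared by the two organs, so neither can produce a difference unless the cells experience something different at each site, which is the very effect we are asking about. Fixing the receptor actually removes a competing explanation, namely that different clones accumulate in different tissues. Moreover, only around 100 of the 1,000 transferred cells, or fewer, are likely to engraft, which is comparable to a natural precursor population. Another epitope or virus might give different expression levels, but that would not undo this comparison.

Thus, at least three months after this infection, gland memory cells have a distinct PD-1-high, CD39-high, 2B4-high phenotype, on a background of CD73 expression shared with the spleen.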